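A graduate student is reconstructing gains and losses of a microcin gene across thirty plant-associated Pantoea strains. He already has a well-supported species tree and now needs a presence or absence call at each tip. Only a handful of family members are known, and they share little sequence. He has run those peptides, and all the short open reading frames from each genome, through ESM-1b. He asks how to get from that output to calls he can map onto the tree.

The model assigns a vector hⱼ to each of a peptide's L residues. Pooling gives x = (1/L)Σhⱼ, which has both direction and magnitude. For a query q at angle θ to x, expanding the squared distance gives

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Cosine retains only θ. Normalizing both vectors reduces the expression to 2(1 − cos θ), so it yields the same ranking.

Now suppose an unrelated frame beats the true member on angle with probability p. Among N frames, about Np do so. With N in the tens of thousands, even a small p buries the member, potentially for every query. That false absence could appear on the tree as a gene loss.

Magnitude may separate these competitors, so preserve it. Sort the raw vectors by ascending ‖q − x‖ or by Manhattan distance, Σ|qᵢ − xᵢ|, then inspect the leading hits for leader motifs and adjacent exporters.

The algebra is exact, but the role of magnitude is unproven and results differ across labs. Test whether known members recover each other in the top five against a complete genome, omitting self-matches. Until they do, code empty tips as unknown.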